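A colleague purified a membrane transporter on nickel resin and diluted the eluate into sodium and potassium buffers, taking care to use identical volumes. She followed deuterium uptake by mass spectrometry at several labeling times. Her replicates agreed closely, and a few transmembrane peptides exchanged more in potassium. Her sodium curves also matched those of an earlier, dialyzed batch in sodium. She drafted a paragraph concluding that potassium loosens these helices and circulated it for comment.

The uptake difference is well measured, but its cause is still open. Both samples inherited imidazole from the eluate, and identical amounts cancel only when both states respond identically. Detergent-solubilized serotonin transporter, for example, can be nearly indifferent to imidazole in sodium yet exchange more with it in potassium, including in transmembrane helices 10 and 12. That evidence covers one protein and sets no safe concentration, so she needs her own test.

Neither of her reassurances provides it. Every replicate shares the same carryover, and the dialyzed batch checks only sodium. The missing control is in potassium. I recommend the following work.

1. Divide the eluate's imidazole and sodium concentrations by the cumulative dilution, once for equilibration and once for labeling.
2. Transfer the protein into each ion buffer by dialysis or size exclusion, with detergent and lipids unchanged, and verify ligand binding.
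3. Label it in both ions, each with and without imidazole added back at the calculated levels. Match the pH throughout.
4. At each peptide and time, subtract sodium uptake from potassium uptake to obtain ΔD. The bias is ΔD with imidazole minus ΔD without it. For independent samples, its standard error is √Σ(s²/n), summing over all four conditions, each with standard deviation s and n replicates.
5. Compare the differences with that experiment's error, looking for agreement at neighboring times. The customary two-state thresholds of 0.3–0.5 deuterons are only a rough guide.

She can credit the ion swap with whatever remains in the imidazole-free pair. An increase lost on removal and recovered on add-back depends on imidazole. A peptide may contain both contributions, and removal may also uncover protection that was masked.

For now, her paragraph should state the increases and the residual imidazole concentration without claiming that potassium loosens the helices.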